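In laser ablation of epithelia, it is unsafe to read every outward movement as junctional tension. Tensed structures recoil from a cut, while compressed surroundings move into it. In the Drosophila amnioserosa, surrounding junctions move toward the cut within about five seconds, but occasionally they move away. With only a junction marker, these cases look like a subset of tensed junctions. Yet outward movement goes with cutting the nucleus below, a link that rests on observed correlation rather than a deliberate comparison.

Aiming at a junction does not ensure that you miss the nucleus. Many amnioserosal nuclei extend past their own cell's junctions and beneath neighbouring cells, and a focused laser can damage material above and below its focal plane. Cutting the nucleus may itself drive the outward movement, or junctions over a bulging nucleus might really be stretched. Either way, a cut that also strikes a nucleus is not a clean readout of the junction.

Image a nuclear marker together with the junction marker, and check for a nuclear hit before interpreting any outward movement. A workable approach is to take z-stacks at 0.3 µm steps, note whether each cut strikes a nucleus, and compare projections from 0.8 s before and 4.8 s after cutting. Include uncut tissue as a control for drift, and germband cuts as a reference for true recoil.

The association is known for the fully elongated stage 10–11 amnioserosa, labelled with Histone-RFP and DE-cad-GFP and cut with a 355 nm laser. The usual inward response there stands, and germband recoil remains valid evidence of tension. Other stages, lasers and flat or overlapping epithelia are untested, so treat nuclear hits there as a possibility to check. If outward movement also follows cuts that leave nuclei intact, nuclear hits do not explain those cases.

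By default, label nuclei alongside junctions, check every outward case for a nuclear hit, and do not count those hits as evidence of junctional tension.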